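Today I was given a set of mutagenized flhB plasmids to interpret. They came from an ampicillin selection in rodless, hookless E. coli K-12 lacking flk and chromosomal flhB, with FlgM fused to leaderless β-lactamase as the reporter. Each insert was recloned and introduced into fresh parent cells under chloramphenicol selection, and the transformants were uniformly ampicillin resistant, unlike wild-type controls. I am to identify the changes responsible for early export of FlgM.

The resistance followed each recloned insert into cells that had never met ampicillin. That places the cause in flhB. I would worry about secY (prl) alleles or weakened FliPQR pores if these were rare spontaneous survivors from a strain whose common flhB mutants were masked. Those chromosomal changes cannot accompany a recloned insert, so I can analyze these in the ordinary way.

I will sequence each insert completely and align it with the starting gene. Where there is one change, I have my candidate. Where there are several, I will build each separately, then test combinations if none works alone.

Next I will measure ampicillin minimum inhibitory concentrations in replicate transformants, alongside wild-type flhB and empty vector. A reporter immunoblot will show whether differences in abundance affect the ranking. I will also test the alleles without fliK, expecting any that lack FlhB's cleaved domain to keep exporting.

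Then I can place the changes on the protein's domain map and report them as flhB alleles. The original hosts need no genome sequencing.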